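A genomicist would naturally assume that using every accessible stretch of DNA in a tissue gives the best chance of finding which regulatory proteins have their binding disturbed by variants. From my reading, that misses proteins confined to one cell type. Their few sites vanish among unrelated ones until each cell type's regions are tested alone.

I found something similar on cartilage microtissues. Thawed directly into medium without serum, they can lose their skin of cells, probably from an abrupt drop in protein osmotic pressure. The living interior keeps the viability percentage respectable, and it takes imaging to locate the deaths. In each case an overall figure buries what one part is doing.

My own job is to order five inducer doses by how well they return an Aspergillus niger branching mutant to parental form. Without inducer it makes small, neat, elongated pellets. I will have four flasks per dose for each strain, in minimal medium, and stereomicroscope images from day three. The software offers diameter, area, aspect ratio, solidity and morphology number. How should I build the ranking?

I am tempted to boil those columns down to one, which is safe only if they tell the same story. My reading concerned quiet parts diluting an active one, but I may have a part that actively subtracts. Uniformly stunted hyphae give a tidy outline, whereas patchy recovery gives a shaggy one. Solidity can therefore move away from the parent while aspect ratio improves, and morphology number, which depends on their ratio, would report no rescue. Nor can I simply trust each separated column, since solidity alone could put the doses backwards.

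I'll plot them all, but rank on the gaps from the dose-matched parent in diameter, aspect ratio and the share of fungal area in pellets, reporting any conflicts. I'll avoid a combined distance containing solidity. Wherever solidity falls, I'll look at the edges for healthy new hyphae before calling the pellets worse.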